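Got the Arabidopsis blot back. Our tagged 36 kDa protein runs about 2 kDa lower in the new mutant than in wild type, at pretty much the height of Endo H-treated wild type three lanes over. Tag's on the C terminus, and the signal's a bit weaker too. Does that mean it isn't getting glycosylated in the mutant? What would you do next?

Loss of an N-glycan is my best bet, since 2 kDa fits one, but size alone doesn't prove it. Run wild type and mutant, each mock-treated, Endo H-treated and PNGase F-treated, on a long 12% gel. Load extra mutant extract to match the signals.

Endo H leaves one GlcNAc, which can hold a band slightly above the sugar-free protein, so put the wild-type digests side by side, with untreated mutant beside the PNGase F lane. Unless those digests separate reproducibly, your gel can't distinguish one sugar from none.

1. If the mutant band doesn't move and matches PNGase F-digested wild type, it is probably unglycosylated. Confirm by expressing a sequon Asn-to-Gln version, which should run identically in both backgrounds.
2. If it drops slightly or stays just above PNGase F-digested wild type, suspect a shorter glycan. Truncated glycans, as in alg3 mutants, can resist Endo H. A lone GlcNAc or a glycan with plant core α1,3-fucose resists PNGase F, so resistance to both isn't conclusive.
3. If it drops by another 2 kDa, it is still glycosylated and the polypeptide is probably shorter. Your C-terminal tag would survive N-terminal clipping. Extract directly into hot SDS buffer to see whether that happens during preparation.

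The weaker signal could reflect degradation of underglycosylated protein, but check loading and transcript levels first, as transgenes can silence after crossing. A concanavalin A blot of total extract will help show whether the defect is general. If the gels remain ambiguous, immunoprecipitate the protein and measure site occupancy by mass spectrometry.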